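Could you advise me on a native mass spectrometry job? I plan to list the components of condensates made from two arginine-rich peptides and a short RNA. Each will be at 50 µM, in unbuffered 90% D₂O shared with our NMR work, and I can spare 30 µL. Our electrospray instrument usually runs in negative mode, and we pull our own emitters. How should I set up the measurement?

Start with the fact that your liquid was chosen for one technique and will be carried into another. Such passengers can silence a detector's response to something that is really there. Plant biologists meet this with caterpillar saliva, which provokes peroxide production in rice leaves but also dims the light used to report it, so the response seems absent.

Your passenger is D₂O, and your list could end up missing both peptides. Which components suffer has to be learned by experience: in negative mode, heavy water can all but abolish peptide signals while RNA stays visible. The likely reason is heavy sodium adduction.

Make a second mixture in H₂O at identical concentrations. Spray the two through emitters of equal size, recording both polarities from each emitter without retuning. For each peptide, divide its signal-to-noise in H₂O by that in D₂O. A much larger ratio in negative mode, with extra adducts, indicates suppression. Build your list from all four spectra, since peptide can mask RNA in H₂O. To improve the D₂O spectra, pull tips of about 1 µm and try ammonium acetate, expecting only partial recovery.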